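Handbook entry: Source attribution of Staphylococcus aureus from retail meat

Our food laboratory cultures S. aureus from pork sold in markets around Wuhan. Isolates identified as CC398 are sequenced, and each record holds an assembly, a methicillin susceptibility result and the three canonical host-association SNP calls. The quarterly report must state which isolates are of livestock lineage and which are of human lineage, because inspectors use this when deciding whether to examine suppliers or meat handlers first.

The usual approach is to report the SNP call as the lineage. However, a "human" call only excludes the classic livestock clade common in Europe and North America. China has a separate animal-adapted clade, including pig MRSA, that also types as human, so this approach can wrongly point inspectors towards handlers.

1. Gather Chinese animal, farm worker and patient genomes, plus international references. This matters most, because the regional clade cannot be recognised without its animal members. Include methicillin-susceptible isolates, which make up most of it.
2. Build a core-genome tree with the meat isolates. Mask recombination so that imported DNA does not distort ancestry.
3. Use the SNPs only to locate the classic livestock clade. Calling the rest of the tree human repeats the assay's error.
4. Map host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak onto every clade, so that you can check that hosts and genes agree.
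5. Assign by supported clade membership, because individual genes come and go. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, group with animal isolates and lack a complete immune evasion cluster, with tet(L), erm(B) and aac(6')-aph(2'') as support. Human-associated isolates group with human isolates and generally keep the immune evasion genes. Leave other placements unresolved.
6. Derive local markers from farm and hospital collections of the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Counting sequence types limits domination by one clone, although farm markers may still largely reflect CC9.
7. Never decide on one gene, since aac(6')-aph(2'') is also common in hospital ST239 and ST5.

Few farm CC398 MRSA have been sampled, so establish the regional clade's local frequency from supplier isolates. Report ancestry as a lead, since it does not prove the contamination route.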